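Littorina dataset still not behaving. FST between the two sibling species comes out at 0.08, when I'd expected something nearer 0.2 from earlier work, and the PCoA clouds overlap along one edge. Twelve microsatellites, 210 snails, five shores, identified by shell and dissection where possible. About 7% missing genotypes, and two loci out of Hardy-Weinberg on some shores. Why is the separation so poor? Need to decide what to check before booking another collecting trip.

My best bet is the markers. Highly variable microsatellites cap FST, so at a heterozygosity of 0.85 it cannot exceed about 0.15. If the earlier 0.2 came from allozymes, SNPs or different loci, your 0.08 may be perfectly consistent with it, and slight overlap is unsurprising in sibling Littorina.

I'd hold off booking and check these in order:

- I'd calculate heterozygosity, standardised FST and Jost's D, then compare any loci shared with the earlier study.
- Misidentified snails would pull the species together, so I'd rerun with only those confirmed by dissection. If the overlap is mostly shell-only identifications, I'd treat those as unknowns.
- Pooling shores can blur the difference, so I'd compare species within each shore. Confirmed animals that are intermediate on just one or two shores would suggest local gene flow.
- Null alleles and missing data could contribute. I'd drop the two suspect loci and snails missing over a quarter of their genotypes, then compare with FreeNA's corrected FST. Colouring the PCoA by missingness will show whether poor samples are drifting to the middle.

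Another trip is only worthwhile if I'm left with fewer than about 15 to 20 confirmed adults per species on the key shores. If clean, confirmed samples still overlap, I'd spend the money on SNPs from the DNA I already have.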